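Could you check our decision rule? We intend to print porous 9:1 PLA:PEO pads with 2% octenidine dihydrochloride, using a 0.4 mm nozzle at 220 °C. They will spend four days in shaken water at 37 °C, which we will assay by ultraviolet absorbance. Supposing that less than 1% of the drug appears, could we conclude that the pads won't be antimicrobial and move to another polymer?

Your rule treats absence from a solvent as absence of useful compound, with a severe treatment coming just beforehand. Such treatments can change how well something dissolves without changing what it does. A nearly empty solution may then mean only that the solvent has become unsuitable.

For you, the treatment is printing and the solvent is water. The reading will understate the releasable drug, and you could abandon a formulation that works.

Octenidine heated to around 220 °C can lose much of its water solubility, perhaps by shedding HCl, and keep its activity. This blend can release almost nothing into water, yet clear bacteria in broth and empty almost completely into surfactant.

Base the release test on 20 g of Tween 20 in 980 g of water. Hold some drug at 220 °C for five minutes, after mimicking any extrusion, and confirm that each vessel could dissolve three pads' worth of it at 37 °C. Run water too, and extract the spent pads. High release in Tween alone points to the medium, while low release in both, with drug recovered, points to the polymer. Test the pads directly against bacteria in broth before rejecting them.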